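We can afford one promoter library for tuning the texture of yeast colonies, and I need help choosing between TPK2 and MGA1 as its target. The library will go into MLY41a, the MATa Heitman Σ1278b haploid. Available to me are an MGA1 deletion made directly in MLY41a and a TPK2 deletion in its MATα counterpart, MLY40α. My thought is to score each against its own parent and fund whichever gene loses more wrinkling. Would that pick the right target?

That ranking is tilted toward TPK2. MLY40α carries a premature stop in RIM15, whereas MLY41a has a working copy. In haploids of this lineage, either deletion alone has a small or invisible effect on wrinkling, and RIM15 loss amplifies it. You would be ranking a double mutant against a single mutant, then building the library in a host without the second mutation. Mating type also differs between your pairs, and it affects wrinkling in these strains independently.

Run the comparison in the intended host.

1. Confirm the intact G at RIM15 position 1216 in MLY41a, and delete TPK2 there.
2. Plate the new knockout, your MGA1 knockout and MLY41a together on yeast extract and peptone agar with 0.5% glucose.
3. Rank the losses of wrinkling on day six.

This comparison holds even if variants besides the stop turn out to influence MLY40α, because that strain is no longer involved. Fund the gene with the larger clear effect in MLY41a. If neither deletion visibly changes the colonies, hold the order and look for a stronger target.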